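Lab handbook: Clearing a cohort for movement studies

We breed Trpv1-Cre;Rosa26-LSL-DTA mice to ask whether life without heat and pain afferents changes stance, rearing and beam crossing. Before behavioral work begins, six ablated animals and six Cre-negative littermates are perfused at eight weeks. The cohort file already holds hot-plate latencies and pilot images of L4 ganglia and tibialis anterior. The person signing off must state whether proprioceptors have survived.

Signing off from the pilot images could certify mice that have lost much of their back proprioception. Embryonic Trpv1 expression lets this driver recombine in proprioceptors supplying back muscles, which differ molecularly from those supplying limbs.

Pooled loss equals a subtype's share multiplied by the fraction killed. Back-type cells are roughly 10% of proprioceptors at L3-L4 and 60% at mid-thoracic levels, so killing half would lower the counts by about 5% and 30%, respectively.

1. Collect T6-T9 and L3-L4 ganglia separately from both genotypes, because pooling dilutes the loss. Count parvalbumin neurons per ganglion. Add Runx3, since parvalbumin also marks some skin mechanoreceptors.
2. Stain erector spinae and tibialis anterior for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs in matched regions, because percentages miss spindles that never formed. Abdominal muscle is an optional extra comparison.
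3. Stain thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron somata and proximal dendrites, keeping the median column (back) apart from the lateral column (limb). Lumbar sections contain both and provide an internal control.
4. Resolve unclear counts by pairing parvalbumin with in situ probes for Tox (back), C1ql2 (abdominal) or Gabrg1 plus Efna5 (limb). Try these on adult controls first, as they were validated in embryos and newborns.
5. Cross the driver to a reporter and measure the labeled fraction of proprioceptors at each level to estimate the expected loss. Adult TRPV1 staining cannot show embryonic expression.

Selective loss appears as fewer back muscle endings and median column boutons alongside normal limb values. If you find it, record that postural changes cannot be assigned to pain or temperature loss alone. How many of these cells die, and whether posture suffers, has not been established, so base the sign-off on your own counts.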